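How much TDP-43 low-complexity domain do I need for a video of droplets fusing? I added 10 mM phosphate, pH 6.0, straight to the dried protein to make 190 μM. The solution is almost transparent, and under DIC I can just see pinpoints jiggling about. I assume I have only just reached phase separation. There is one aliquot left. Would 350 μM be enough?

Try about 40 μM instead. At high concentration, this sticky domain can stall as minute droplets that scatter weakly and won't fuse, so transparency doesn't mean you have barely reached saturation. Fusion occupies a narrow range much lower down. Before opening your last aliquot, dilute the current sample twofold with the same buffer and watch for several minutes. It may become cloudier as droplets enlarge. Continue toward 40 μM, keeping the pH at 6.0, and look for actual mergers. That target rests on limited evidence from one construct, so also check 20 and 80 μM if possible.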